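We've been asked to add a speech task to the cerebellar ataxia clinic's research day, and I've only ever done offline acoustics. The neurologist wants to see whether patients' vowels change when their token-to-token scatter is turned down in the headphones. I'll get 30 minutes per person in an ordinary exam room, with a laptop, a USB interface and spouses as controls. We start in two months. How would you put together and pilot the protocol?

I'd run one session of baseline, reduced scatter and washout, and treat it as a feasibility study.

1. Use Audapter, a headset microphone and closed headphones, with direct monitoring off. Play speech at about 80 dB SPL over 60 dB masking noise.
2. Allow eight minutes for consent, a hearing screen and tracker tuning. Get SARA scores from the clinic.
3. Prompt "bed" and "bad" every four seconds: 80 baseline trials, 140 altered and 40 washout. That leaves about four minutes for rests.
4. Shift each token all the way to that person's baseline median for the vowel (gain 0). Tracking error can leave roughly half the scatter even then, so a halfway setting will probably do too little.
5. Compare baseline with the last 80 altered trials, measuring scatter around each block's own median and reporting drift separately.

Spend the first three weeks on the rig and ethics submission. Aim for measured microphone to headphone delay under 30 ms. Record both signals, measure their formants offline, and divide mean heard distance from the baseline median by mean spoken distance. Report that ratio, and plan to exclude anyone at 1 or above.

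Next, pilot six healthy adults, including older ones, with and without the shift. Rigs may differ, so raise the gain only if the ratio is clearly below 0.5. Once approved, try two or three patients in the exam room, since irregular voices are hardest to track, and freeze the protocol by week seven.

Spouses often differ in sex, so use percentage change. They also won't control for patient fatigue, so add a counterbalanced unaltered session if patients can return. If patients tire, use one word.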